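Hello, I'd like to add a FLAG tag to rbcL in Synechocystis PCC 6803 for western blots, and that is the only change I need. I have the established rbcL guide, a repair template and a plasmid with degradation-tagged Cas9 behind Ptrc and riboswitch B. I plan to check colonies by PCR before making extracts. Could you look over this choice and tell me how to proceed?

Go ahead with the plasmid you have, because tagged Cas9 gives fully edited colonies for a short insertion at rbcL. The degradation tag becomes a handicap on harder jobs, such as three sites together or a 2 kb deletion, and for those I would start with untagged Cas9. Your single FLAG insertion needs no rebuild. Select transformants without inducer, then put fresh colonies directly on 0.25 mM theophylline. After 10–14 days, screen green ones by PCR, regardless of how many died. Make your extracts from a clone that has the insertion and has lost the wild-type allele.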